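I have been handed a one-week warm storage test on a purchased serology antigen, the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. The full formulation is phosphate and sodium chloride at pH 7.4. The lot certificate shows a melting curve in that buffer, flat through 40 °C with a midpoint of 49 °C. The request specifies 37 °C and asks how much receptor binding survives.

Normally I would take the quoted midpoint and incubate at 37 °C, which goes wrong if the storage solution contains a detergent that the melting sample lacked. This very construct melts at roughly 37 °C in 0.75% CHAPS, and would then need holding near 25 °C. The detergent's responsibility is likely rather than settled, and other labs see shifts of either sign with other proteins. Any added detergent would call for fresh melts with and without it.

My vials, though, contain only phosphate and salt, and the certificate describes this lot in that solution. Its number applies directly. The requested temperature is twelve degrees below the midpoint and lies on the flat part of the curve, so I have no reason to lower it.

I will go ahead at 37 °C, pull tubes on days 0, 1, 3 and 7, and express their binding as a percentage of that in aliquots stored at −70 °C. The certificate's curve will go into the report.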